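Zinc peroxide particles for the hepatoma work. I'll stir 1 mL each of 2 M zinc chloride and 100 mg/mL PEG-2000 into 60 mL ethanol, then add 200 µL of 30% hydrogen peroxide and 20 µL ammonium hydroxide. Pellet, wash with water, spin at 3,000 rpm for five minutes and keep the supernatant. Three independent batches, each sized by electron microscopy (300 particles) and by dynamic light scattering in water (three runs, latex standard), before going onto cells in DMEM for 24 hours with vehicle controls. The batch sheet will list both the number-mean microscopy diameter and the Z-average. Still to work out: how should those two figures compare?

The two methods measure different diameters. Microscopy shows the dried, electron-dense zinc peroxide, with the PEG nearly invisible. Light scattering measures diffusion, so its diameter includes any adsorbed PEG and the water moving with the particle. For PEG-2000, that should add roughly a few nanometres.

Weighting will probably matter more. The microscopy mean counts every particle equally, whereas the Z-average is intensity-weighted, and scattering from small particles rises roughly with the sixth power of diameter. One 100 nm particle scatters about as much as sixty 50 nm particles. Small clusters also diffuse as single objects, although their members may be measured separately on the grid. The brief spin should remove coarse material but leave many of those clusters in the supernatant. All these effects push the Z-average upwards.

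Could clumping in DMEM alter the comparison? Salt may well aggregate the particles during cell exposure, but both measurements are made before they meet the medium, so it cannot affect either figure. The light-scattering entry will be labelled as measured in water.

For each batch, the sheet will give the microscopy mean and standard deviation beside the Z-average and polydispersity index. A narrow, well-dispersed batch might have a Z-average some tens of percent higher, as a rough guide. A broad or partly clustered batch could easily read twice as high or more. A gap of this kind does not mean that either instrument is wrong, and a similar ratio across the three batches would support a reproducible preparation.

The Z-average should be larger than the number-mean microscopy diameter in all three batches.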